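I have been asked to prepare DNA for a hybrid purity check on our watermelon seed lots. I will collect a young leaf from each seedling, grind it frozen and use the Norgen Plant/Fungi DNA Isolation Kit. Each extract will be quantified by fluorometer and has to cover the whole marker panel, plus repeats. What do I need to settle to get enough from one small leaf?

The main choice is lysis temperature. I would normally heat to 65°C, but with this kit that loses DNA. Unheated lysis gives about one and a half times as much from young watermelon, melon and tomato leaves, and about triple from squash. I can't assume that elsewhere, so I would compare split samples for other crops, tissues or kits, and still start with heat for grasses or Qiagen DNeasy. These watermelon powders will get 10 minutes at about 25°C, with every other step unchanged.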